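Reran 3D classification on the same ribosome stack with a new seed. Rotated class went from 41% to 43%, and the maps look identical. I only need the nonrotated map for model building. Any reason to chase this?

No. A shift from 41% to 43% with identical maps is ordinary variation between seeds, as borderline particles swap classes.

Take the nonrotated class from either run, refine it, do your usual CTF refinement and polishing, and start building. If the small subunit head or body is soft, a local refinement should help, since some motion remains within a single class. Record which run you used, and if you report the rotated population, call it roughly 40%.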